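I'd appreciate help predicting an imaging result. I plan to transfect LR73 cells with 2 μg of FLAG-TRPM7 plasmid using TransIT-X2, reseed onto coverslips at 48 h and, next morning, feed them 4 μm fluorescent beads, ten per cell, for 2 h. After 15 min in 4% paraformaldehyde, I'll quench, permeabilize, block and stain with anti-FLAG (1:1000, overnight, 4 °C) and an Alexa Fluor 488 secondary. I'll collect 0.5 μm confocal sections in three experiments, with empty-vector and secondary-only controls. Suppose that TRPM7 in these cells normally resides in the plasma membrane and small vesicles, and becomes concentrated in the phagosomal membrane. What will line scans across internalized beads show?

I'll start with the geometry. A phagosomal membrane fits closely around a 4 μm bead, and a confocal section through its equator is much thinner than the bead. Protein concentrated in that membrane should therefore appear as a ring whose opposite sides are easily resolved. Fixation and permeabilization should leave the FLAG tag accessible, since both ends of TRPM7 face the cytosol.

Could overexpressed channel be stuck in the endoplasmic reticulum and merely lie near the bead? Some probably will be, particularly in the brightest cells. To change the answer, though, retention would have to overwhelm the correctly delivered pool. It would then be recognizable as a network extending through the cytoplasm and outlining the nucleus, with patchy contacts around beads. A small FLAG tag gives me no particular reason to expect wholesale misfolding, and nearly three days allows ample time for trafficking. I'd expect some extra cytoplasmic background in moderately expressing cells, with the ring still visible.

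I also wonder whether the bead could supply its own ring, through spectral bleed-through or adsorbed antibody. Bright beads can leak into the green channel, but that signal would follow the bead's own profile and appear equally in the empty-vector and secondary-only samples. Antibody sticking would likewise appear with empty vector. With a bead dye spectrally separate from Alexa Fluor 488, those controls are adequate.

I expect equatorial line scans to show two FLAG peaks, roughly 4 to 4.5 μm apart, flanking the broad bead signal, with low FLAG intensity across the bead's interior. The peaks should rise above the neighboring cytoplasm and be absent from the controls. They may be unequal, and their height will vary because the phagosomes formed at different times during the 2 h. Additional peaks will appear wherever the line crosses a vesicle or the plasma membrane.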